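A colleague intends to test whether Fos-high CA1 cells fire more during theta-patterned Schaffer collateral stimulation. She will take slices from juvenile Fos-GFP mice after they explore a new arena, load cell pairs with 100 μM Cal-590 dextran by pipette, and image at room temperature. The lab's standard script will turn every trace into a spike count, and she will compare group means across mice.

The script is the weak point. Spike for spike, Fos-high cells reach a lower peak ΔF/F in these slices, so a real excess of firing could shrink or vanish.

She should add simultaneous patching and imaging of both cell types from several mice, keeping her conditions unchanged. Trains of 1, 3, 5, 7 and 9 spikes, driven at 50 Hz by 4-ms pulses, will give peak and integral per spike and test the script's recovery at her noise level. If the groups differ, she should divide her high/low ratio of integrated ΔF/F per second by the high/low ratio of integral per spike, carrying through the variation among mice.

Is that sure to work? No. It is an unproven first remedy that requires nearly linear responses and the same per-spike ratio during synaptic stimulation. If the ratio changes with spike count, she should report a range. Recording the evoked spikes electrically would avoid those assumptions.

I would approve a firing comparison with calibration or electrical counts, and otherwise only a fluorescence comparison.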